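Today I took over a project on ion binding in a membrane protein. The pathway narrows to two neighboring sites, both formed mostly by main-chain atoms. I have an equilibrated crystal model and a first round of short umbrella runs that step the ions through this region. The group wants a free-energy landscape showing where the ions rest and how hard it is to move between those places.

What could still be unequilibrated when the ion histograms look fine? A side chain facing away from the pathway can alter how its backbone binds an ion. If it turns only occasionally, my windows will contain accidental proportions of its rotamers, possibly wiping out a real minimum. The crystal conformation won't protect me, since the preference can shift as ions arrive.

I'll begin by plotting every lining residue's side-chain torsions, window by window. Anything that switches many times per window can stay free. For a slow torsion, my main expense will be a complete landscape for each rotamer, using the same just-sufficient dihedral restraint in all its windows and a separate WHAM analysis.

Next I'll hold the sites empty, singly filled and doubly filled while scanning that torsion every 10° at 20 kcal/mol/rad². Scans begun from different rotamers must agree. If one rotamer stabilizes two ions, two ions should favor that rotamer. I'll present each landscape as conditional on its rotamer, without comparing their unrelated absolute energies.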